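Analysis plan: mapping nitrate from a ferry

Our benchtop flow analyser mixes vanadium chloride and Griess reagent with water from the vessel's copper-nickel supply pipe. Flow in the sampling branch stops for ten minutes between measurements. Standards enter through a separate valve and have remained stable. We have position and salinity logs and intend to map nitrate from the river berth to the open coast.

Before mapping, we will install an all-plastic supply. Copper leaching from the pipe can suppress colour, probably because vanadium converts it to Cu(I), which destroys the diazonium intermediate. About 2 µM is enough, and standards entering separately cannot expose the loss.

To assess existing data, we will measure the same fresh water through both supplies in replicate, keeping the ten-minute pause and covering the route's salinities. Percentage bias will be 100 × (metal/plastic − 1). If losses exceed replicate scatter, we will flag earlier crossings as unreliable, since bias that varies with salinity defeats uniform rescaling.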